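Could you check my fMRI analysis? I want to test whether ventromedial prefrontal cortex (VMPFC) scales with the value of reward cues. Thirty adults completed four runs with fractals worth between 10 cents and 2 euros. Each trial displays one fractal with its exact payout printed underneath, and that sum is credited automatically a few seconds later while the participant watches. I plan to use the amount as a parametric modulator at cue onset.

Your plan fits the task. When people choose between options they are still learning about, chosen value rises with their confidence in being right, so confidence must be rated and modelled alongside it. Your participants simply watch a stated, guaranteed payout, and have no decision to feel confident about.

Model the cue and payout events, modulate the cue by the mean-centred amount, and include your usual motion regressors. Average that coefficient within an independently defined VMPFC mask for each participant, then run a one-sample t-test against zero.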